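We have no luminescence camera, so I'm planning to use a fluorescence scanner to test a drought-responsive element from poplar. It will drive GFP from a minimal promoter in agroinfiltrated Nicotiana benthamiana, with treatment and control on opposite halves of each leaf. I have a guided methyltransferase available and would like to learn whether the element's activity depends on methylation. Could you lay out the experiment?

Most people would put the targeted methyltransferase on one half, a scrambled guide on the other, and take equal signals to mean that methylation is irrelevant. But in these leaves, a reporter with no noticeable gain from a methyltransferase can dim markedly under targeted demethylation, and changing the detector does nothing to close that gap. The contrast is known for one methylation-activated Arabidopsis element, so begin with no assumption about how methylated your poplar reporter will be.

1. Add a demethylating arm. On the construct carrying your element, a 35S minimal promoter and GFP, include UBQ1-driven dCas9-TET1cd and a guide. This is the addition that matters most.
2. Make separate constructs for three guides, one in the middle of the element and one at either edge. Guide choice can determine whether you detect a response.
3. Make a catalytically dead TET1cd partner for each, to go on the opposite half of the leaf. This distinguishes catalysis from occupancy of the DNA.
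4. Include a scrambled guide, dCas9 alone, and a reporter with a methylation-independent element such as LAP1.
5. Infiltrate, scan all leaves at the same settings, and compare halves guide by guide. A targeted change that requires active TET1cd is evidence of methylation dependence, even when the methyltransferase does nothing visible.
6. Resolve ambiguous scans by bisulfite-sequencing the reporter after scrambled-guide and targeted methyltransferase treatment, excluding Agrobacterium plasmid DNA. Replace the methyltransferase if low or partial methylation fails to rise. High initial methylation, or extra methylation without extra signal, favors demethylation or a gain-of-methylation test in budding yeast, which lacks native cytosine methylation.

For your first batch, set aside replicate leaves for all three active-versus-dead TET1cd pairs, and infiltrate them on the same day as the methyltransferase leaves.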